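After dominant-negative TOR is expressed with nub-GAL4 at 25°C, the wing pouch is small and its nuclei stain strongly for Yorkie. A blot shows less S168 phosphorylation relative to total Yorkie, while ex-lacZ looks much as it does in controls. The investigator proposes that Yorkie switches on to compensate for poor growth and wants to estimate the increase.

Measure target transcription first, adding fj-lacZ and a minimal Yorkie-responsive diap1 enhancer, with Yorkie knockdown to show that each can decline. Repeat ex-lacZ at 29°C, where stronger induction can expose a missed decrease.

The reason follows from how output is produced. In a simple model, output is proportional to N × f, where N is nuclear Yorkie and f is the fraction working at enhancers. Staining and phosphorylation inform us about N. If f drops far enough, output falls even as N rises, which is how the TOR-inhibited pouch appears to behave. Evidence is limited and does not extend to hinge or body wall.

To check binding, induce inhibition throughout grown discs for 8–10 hours and immunoprecipitate Yorkie-bound chromatin from 150–200 discs per genotype. Include IgG, unrelated-locus and knockdown controls, because normal diap1 enrichment is only two- to threefold. Strong inhibition may remove about half.

Downstream products add another unknown multiplier, which is why excess TOR can depress both DIAP1 protein and bantam activity while Yorkie output holds. In either direction, let reporters and occupancy decide.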